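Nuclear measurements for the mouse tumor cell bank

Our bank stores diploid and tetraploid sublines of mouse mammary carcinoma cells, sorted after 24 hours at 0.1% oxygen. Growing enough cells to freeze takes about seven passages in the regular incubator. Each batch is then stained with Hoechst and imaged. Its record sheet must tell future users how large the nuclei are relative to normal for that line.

Measure every batch against never-hypoxic diploids of equal passage, and recheck it when used. Diploids sorted after severe hypoxia may grow tetraploid-sized nuclei during expansion while unexposed ones stay the same. Evidence comes from one human line, so these steps also test whether ours drifts.

1. Sort both ploidies from treated and untreated flasks with a cell cycle reporter, because DNA content confuses diploid G2/M with tetraploid G1.
2. Record purity and repeat the sort, because tetraploid contaminants can imitate drift.
3. Image all fractions and parental cells after sorting, every few passages, and at freezing or use. This reveals which population moved and whether the reference held.
4. Calculate log2(area / untreated diploid median). A treated denominator could make two enlarged sublines both look normal.
5. Plot on common bins and record the median ratio and percentage above the reference's 95th percentile, so batches are comparable.
6. Confirm ploidy by DNA cytometry, since size cannot prove it. Supply early, verified vials to anyone needing exposed diploids.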